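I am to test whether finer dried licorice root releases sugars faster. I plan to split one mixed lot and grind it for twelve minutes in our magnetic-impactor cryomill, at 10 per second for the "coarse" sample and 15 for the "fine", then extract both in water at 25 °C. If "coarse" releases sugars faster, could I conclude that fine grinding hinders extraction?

Variation between roots is the obvious worry, but both samples come from one mixed lot. What bothers me is that my labels assume more effort gives more effect. Such trends often reverse beyond a middle setting. Spinning blood harder lowers a platelet-borne lipid in plasma, but long, hard spins raise it slightly again, possibly through leakage from red cells.

If rate turns around as spinning does, my labels are swapped, and I would blame fineness for something it had helped.

In these mills dried root can indeed be twice as coarse at 15 as at 10, and longer grinding doesn't make up the difference. I'll size powders from rates of 8, 10, 12 and 15 by laser diffraction first. At the best rate, I'll compare four 1-minute cycles with four 3-minute cycles, and label the samples by measured diameter.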